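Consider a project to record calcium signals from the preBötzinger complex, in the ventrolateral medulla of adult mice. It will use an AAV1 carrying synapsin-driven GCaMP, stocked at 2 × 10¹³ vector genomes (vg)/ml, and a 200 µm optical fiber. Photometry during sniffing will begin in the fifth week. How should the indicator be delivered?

The structure being loaded keeps the animal alive, and a month separates loading from measurement. Under those conditions a dose must be judged over the whole interval, since a subject can recover fully from a procedure before reacting to what was delivered.

Such a reaction is reported in tracing from the neighboring nucleus ambiguus, where AAV can bring on sudden toxicity in two to three weeks. Its basis is unknown, and some constructs are tolerated at high titer, so the risk for this indicator is only suspected. If it applies, implanted mice could be lost before their first recording.

Start low and test. With AAV9-CAG reporters, tenfold dilution to 1–2 × 10¹² vg/ml and three 50 nl injections reportedly avoid the problem and still label cardiac axons. Here, dilute to 2 × 10¹² vg/ml and try no more than that 150 nl total, on one side. Follow a small group to the last intended recording day, scoring weight, breathing and activity daily against humane endpoints chosen in advance. Reduce the dose after any late deterioration. If signals are weak, improve fiber placement and light collection before adding virus.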